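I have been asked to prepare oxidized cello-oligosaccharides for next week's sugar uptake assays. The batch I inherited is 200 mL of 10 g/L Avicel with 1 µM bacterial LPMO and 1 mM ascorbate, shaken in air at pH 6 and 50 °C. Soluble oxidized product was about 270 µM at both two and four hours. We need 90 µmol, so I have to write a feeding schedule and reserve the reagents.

I have 54 µmol, and the schedule for the rest depends on what ran out. My reflex is to feed enzyme and ascorbate together. But each cleavage costs about one ascorbate, so soluble product explains only 27% of the supply. Bound products and side reactions took more, yet useful reductant may remain. LPMOs can fail first, probably by oxidizing themselves, and another 1 mM ascorbate could lower my yield, probably by generating peroxide that damages the replacement.

My provisional feed is therefore 1 µM fresh copper-loaded enzyme alone.

Since this behavior is established for few enzymes, I will check it on aliquots. They will get enzyme, ascorbate, both, cellulose plus ascorbate, or nothing, at the original doses. After about 20 hours I will filter, digest with endoglucanase, quantify oxidized dimers and trimers, and compare dilution-corrected gains over the control.

Ascorbate enters the schedule only if the combination beats enzyme alone. The winning gain tells me whether one feed will reach 90 µmol. Before a second, I will retest, because the reductant must eventually run out.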